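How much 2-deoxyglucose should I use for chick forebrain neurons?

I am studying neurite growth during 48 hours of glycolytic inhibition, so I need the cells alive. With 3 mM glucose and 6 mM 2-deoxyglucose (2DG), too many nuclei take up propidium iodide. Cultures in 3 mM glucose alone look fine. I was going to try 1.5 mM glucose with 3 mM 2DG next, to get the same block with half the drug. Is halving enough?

Raise the glucose instead of diluting both sugars. At one glucose to two 2DG, neuronal death can increase as the mixture gets weaker. Your healthy glucose-only wells show that 3 mM is enough without a competitor, but they cannot show that it is enough with one. A possible reason is that dilution slows uptake through unsaturated transporters, while the smaller supply also runs out earlier.

Start at 10 mM glucose with 20 mM 2DG, and run 5/10 and your present 3/6 beside it. For every glucose level, include wells with no addition and wells with mannitol in place of 2DG. Counterstain with Hoechst, score the fraction of nuclei that are propidium iodide-positive, and repeat with separate dissections.

Keep a mixture whose death matches its mannitol control at 48 hours and beyond. Before measuring neurites, make sure it still inhibits, for instance by looking for reduced NADH/NAD+ around two hours.

The 10/20 starting point comes from sparse evidence in mouse hippocampal cultures, so your own series must decide what suits chick cells.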